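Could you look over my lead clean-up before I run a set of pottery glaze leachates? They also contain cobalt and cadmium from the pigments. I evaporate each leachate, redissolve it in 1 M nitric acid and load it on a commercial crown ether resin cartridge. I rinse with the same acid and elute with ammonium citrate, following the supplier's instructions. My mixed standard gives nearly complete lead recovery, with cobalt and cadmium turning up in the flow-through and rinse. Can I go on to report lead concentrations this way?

Sorbents made with DNA tend to hold divalent metals in dilute buffer whatever their sequence, since the backbone and support offer many binding sites. On a lead aptamer cartridge, good recovery can therefore overstate recognition, even when the separation looks clean. There you would load and wash in magnesium chloride and compare against control DNA.

Your cartridge uses a crown ether in molar acid. It has no DNA backbone, and you are making no claim about a sequence. You have also located the competing metals in the waste fractions. Your recovery means what you think it does, so keep your conditions and proceed as follows.

1. Record the volume of each leachate aliquot before evaporation, and make sure the residue dissolves completely.
2. Estimate lead in a diluted portion. Glazes can release a great deal, so choose an aliquot comfortably within the stated cartridge capacity.
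3. Condition with 1 M nitric acid, then load, rinse and elute at the supplier's volumes and flow rates.
4. Carry unused leaching solution through the whole procedure as a blank. Include a duplicate and a leachate spiked before evaporation in every batch.
5. Measure lead against standards prepared in the same citrate solution, diluting any eluate that exceeds the calibration range.
6. Multiply eluate concentration by eluate volume, allowing for dilution, to obtain the lead mass. Subtract the blank mass and divide by the original aliquot volume.
7. Calculate spike recovery as 100 × (spiked result − unspiked result) / amount added, all in mass units. If it is low, examine the flow-through, the rinse and a second elution to find the missing lead.

Once the blanks, duplicates and spikes meet your usual acceptance limits, you can report the concentrations.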